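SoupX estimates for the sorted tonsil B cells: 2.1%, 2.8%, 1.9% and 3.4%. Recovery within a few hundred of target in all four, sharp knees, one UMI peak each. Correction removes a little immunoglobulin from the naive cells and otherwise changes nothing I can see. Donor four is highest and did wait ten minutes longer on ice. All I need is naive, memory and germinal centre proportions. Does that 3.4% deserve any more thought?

No, 3.4% is fine. All four estimates are low, and a spread of 1.5 percentage points is ordinary variation between libraries. The extra ten minutes on ice may or may not have contributed, but recovery, knees and UMI distributions all say these are clean samples. Losing a little immunoglobulin from naive cells is expected, since those transcripts are abundant in tonsil ambient RNA.

Use the corrected counts for all four donors, annotate naive, memory and germinal centre cells with several markers each, and go ahead with your proportions per donor.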